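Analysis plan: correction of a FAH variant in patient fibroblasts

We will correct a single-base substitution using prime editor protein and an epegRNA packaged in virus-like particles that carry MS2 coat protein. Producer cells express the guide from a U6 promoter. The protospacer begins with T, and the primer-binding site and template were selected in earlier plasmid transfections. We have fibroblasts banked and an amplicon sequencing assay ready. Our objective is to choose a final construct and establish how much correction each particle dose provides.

The conventional design would prepend a G to help U6 transcription, giving a 21-nucleotide spacer. In particles, this can lower editing roughly three- to fivefold at some targets. Cells receive one small, short-lived dose in which the epegRNA tends to be limiting. The overhanging base probably weakens loading onto Cas9, and no further expression makes up the loss. Our candidates will therefore have 20-nucleotide spacers.

**Constructs.** The primary candidate will use the native 20 bases immediately upstream of the PAM, retaining the T. The second will use G followed by positions 2–20. The extended spacer will serve as a comparator. We will confirm that software, cloning overhangs and vector contribute no unintended G. All three will share nearby silent substitutions, where feasible, to evade mismatch repair. Each will carry one MS2 hairpin in scaffold stem-loop 2, since additional copies can reduce editing.

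**Treatment.** We will produce and concentrate the preparations in parallel, quantify them by capsid ELISA, and apply replicated dose series at matched particle numbers. DNA will be collected for sequencing after about three days.

**Endpoint.** Efficiency will equal correctly edited, indel-free reads divided by all aligned reads. We will select the construct using doses below saturation, because a plateau can conceal differences in potency.

**Contingency.** If correction remains poor, separate wells will receive guide plasmid or editor plasmid one day before particles. Rescue by guide alone will indicate limiting guide supply. We will assess loading by RT-qPCR with primers spanning the spacer and 3′ extension, normalized to ELISA particle number.

**Limits.** Evidence for this spacer choice covers few targets in cultured cells, and starting bases may differ in transcription efficiency. We therefore specify no expected winner between the two candidates and will apply our conclusions only to particle delivery.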